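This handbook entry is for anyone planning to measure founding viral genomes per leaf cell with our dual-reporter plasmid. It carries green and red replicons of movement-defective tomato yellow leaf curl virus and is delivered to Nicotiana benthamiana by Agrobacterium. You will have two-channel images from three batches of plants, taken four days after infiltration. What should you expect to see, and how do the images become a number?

When founders arrive independently, the proportion of red cells that also show green depends only on the mean number of green founders, and vice versa. Each colour can therefore be estimated separately.

Be prepared for one colour to dominate. Linked replicons can contribute very unequal shares, for reasons still unexplained, and assuming an even split can miss up to about half of the founders.

1. Set thresholds on single-colour leaves, so that bleed-through is not scored as overlap.
2. Tally green-only (G), red-only (R) and double-positive (B) cells in at least ten 2.4 mm² fields per group per batch. The double-positive fraction alone gives only a lower bound.
3. Compute λg = ln(1 + B/R) and λr = ln(1 + B/G), which allow for several founders of one colour in a cell. These assume Poisson founders and have not been calibrated against known numbers.
4. Add them to get λ, and take λg/λ as the green share. Recalculate for every construct, since replicon order might alter the skew.
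5. Compare λ with 4 artanh(B/(G + R + B)) to test the even-split shortcut. If the gap exceeds batch-to-batch error, reject the shortcut and report λ with its share.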